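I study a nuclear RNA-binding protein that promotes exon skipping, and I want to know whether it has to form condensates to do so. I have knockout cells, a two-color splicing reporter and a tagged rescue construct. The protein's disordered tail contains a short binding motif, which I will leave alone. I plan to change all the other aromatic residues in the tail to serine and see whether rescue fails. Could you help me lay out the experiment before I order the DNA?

Aromatic residues in a disordered region can have jobs besides condensation, even outside known motifs. Removing them all therefore biases a rescue experiment toward saying that condensation is required.

TDP43 shows how this happens. Two tryptophans flanking its conserved helix support exon skipping, although droplets form without them, so sparing the helix does not protect splicing. Changing only the phenylalanines to serine blocks condensation and largely preserves splicing. You need the smallest substitution that stops your own protein from condensing.

1. Count phenylalanines, tyrosines and tryptophans separately, excluding the motif. Change the most abundant type to serine, and widen the substitution only if condensation persists. This choice matters most, and the right type may differ from TDP43's.

2. Mutate the rarer types in separate constructs. If one still condenses but loses activity, those residues probably have another role.

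3. Compare condensation at matched nuclear concentrations. If the foci are too small to score, screen with constructs in which a fluorescent protein replaces the RNA-binding domains.

4. Confirm with purified full-length protein, with and without RNA, up to and beyond the physiological concentration. A little RNA can restore some condensation.

5. For each cell, divide the skipping-dependent reporter signal by the constitutive signal, and plot the ratio against tagged protein abundance. Compare variants at equal abundance. Include wild type, a tail deletion and an RNA-binding deletion so that you can judge partial defects.

6. Measure endogenous exons in stable lines with near-physiological expression, because a reporter can give a harsher verdict than native targets do.

A single noncondensing mutant that rescues argues against a requirement for condensation, even if broader mutants fail. Failure alone remains ambiguous. Successful rescue still leaves room for submicroscopic assemblies, modest effects on efficiency and roles in other cell types.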